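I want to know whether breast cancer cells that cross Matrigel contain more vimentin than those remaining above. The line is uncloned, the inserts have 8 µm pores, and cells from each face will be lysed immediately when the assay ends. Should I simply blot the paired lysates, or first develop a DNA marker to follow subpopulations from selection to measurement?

Selecting cells and measuring them later can mislead when an intervening period of growth lets a different type take over. A crippled self-copying viral RNA, for example, can appear fit once wildtype copies outmultiply it. Similarly, when invasion-enriched cells are grown in mice, parental-like leftovers can make nearly all the tumors, so composition must be tracked.

Such replacement requires cells to divide or die at different rates after selection. Yours go straight into lysis buffer, so the protein comes from the very cells that crossed or stayed. Blot the paired lysates, with equal loading and independent replicate assays as usual. You don't need the marker.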